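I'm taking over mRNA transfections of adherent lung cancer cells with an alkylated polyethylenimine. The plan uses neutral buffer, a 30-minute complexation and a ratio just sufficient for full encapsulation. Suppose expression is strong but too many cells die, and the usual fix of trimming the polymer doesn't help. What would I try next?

Trimming assumes that harm follows the amount added. But when an additive also keeps particles separate, a shortage lets them cluster, and clusters probably sink and overload cells. My polymer may already be too scarce, which would explain both the strong signal and the deaths. Cutting further could lead me to abandon a usable carrier.

Low ratios of these polycations can aggregate, outdoing much higher ratios in toxicity and transfection, even when fully loaded and above +40 mV. So I'd first measure diameter at 30 minutes. If it's around a micron, I'd remix the same amounts at pH 5.4, with buffer-only and polymer-only controls, looking for smaller particles and recovered viability. If both appeared, I'd return to neutral buffer, try two, four and eight times the binding ratio, and choose a dispersed, well-tolerated preparation.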